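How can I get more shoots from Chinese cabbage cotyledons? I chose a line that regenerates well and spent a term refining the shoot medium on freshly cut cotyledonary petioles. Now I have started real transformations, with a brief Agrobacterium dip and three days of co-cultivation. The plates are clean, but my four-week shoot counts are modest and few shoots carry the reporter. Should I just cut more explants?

Your medium was refined on tissue that had never met Agrobacterium. Infection alone can remove about a third to two thirds of the shoots, even in a good line, and it raises the NAA optimum. Extra explants would all suffer that same loss.

Start with the seedlings. Germinate sterilised seed on medium containing 50 µM tenoxicam, then leave the drug out of every later medium. You can hope for roughly a third more shoots after infection. Since tenoxicam dampens plant immunity, it is tempting to add it with the bacteria, but expect no benefit during co-cultivation or shoot induction. Defences may need to be down beforehand, though that mechanism is unproven.

Next, hold cytokinin fixed and compare your current NAA concentration with several higher ones on inoculated explants.

Evidence for the timing is limited, so check it against seed germinated with solvent alone, using three replicates of 50 explants. Include uninfected explants to see what infection costs. At 25–30 days, calculate both total and reporter-positive shoots per explant, since the expected gain concerns total shoots.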